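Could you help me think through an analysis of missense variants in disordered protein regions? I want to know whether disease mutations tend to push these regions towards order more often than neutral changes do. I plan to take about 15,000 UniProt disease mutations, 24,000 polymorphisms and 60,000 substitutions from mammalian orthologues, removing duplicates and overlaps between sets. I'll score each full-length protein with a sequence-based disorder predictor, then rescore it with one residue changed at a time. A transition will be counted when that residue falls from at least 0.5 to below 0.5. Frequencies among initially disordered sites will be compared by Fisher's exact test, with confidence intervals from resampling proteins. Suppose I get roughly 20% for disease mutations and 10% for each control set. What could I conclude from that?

You could conclude that, at sites predicted to be disordered, disease mutations cause a predicted shift to order about twice as often as polymorphisms or substitutions between mammals. That is a risk ratio of about 2, an odds ratio of 2.25 and an excess of ten percentage points.

The difference should be well beyond sampling noise. Only part of each set will start out disordered, but even with just 1,500 eligible disease mutations and several thousand controls, the 95% interval on the difference would be roughly 8 to 12 points before allowing for clustering. Resampling proteins will widen that appropriately, since some disease genes contribute many variants. Agreement between the two control sets adds weight, because they represent tolerated change on very different timescales.

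One might wonder whether the gap just reflects how sharply your predictor responds to a single residue. That sensitivity will affect the absolute percentages, but all three sets are scored identically, so a generally jumpy predictor would raise transitions in all of them. To create a twofold gap, it would need to respond wrongly to the particular changes common in disease. Yet predictors largely agree on the underlying chemistry: gaining hydrophobic or aromatic residues, or losing charge or proline, favours order. Another algorithm might give different rates and a somewhat different ratio, but it is unlikely to erase the enrichment.

Report the counts, rates and protein-resampled intervals for each comparison, along with the predictor and threshold, and describe the events as predicted disorder-to-order transitions. Tabulating the substitutions responsible, such as arginine to tryptophan or cysteine, will show what drives the excess. Your result would support loss of local disorder as a plausible mechanism for a subset of disease mutations, and those with the largest score drops would be good candidates for structural or binding experiments.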